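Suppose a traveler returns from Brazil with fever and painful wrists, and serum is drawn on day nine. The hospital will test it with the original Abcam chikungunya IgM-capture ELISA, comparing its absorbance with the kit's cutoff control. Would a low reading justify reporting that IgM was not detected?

Patient signal requires five links: capture antibody, specific IgM, antigen, detection antibody and streptavidin-enzyme. A low reading can therefore mean absent IgM or another broken link.

This kit's controls signal without antigen or detection antibody, so they pass when weak detection antibody silences true positives.

It follows that each run needs something requiring all five links: an independently confirmed chikungunya IgM serum. Detecting one serum is still compatible with missing most, so each lot must also detect several weak-to-strong positives.

Withhold the traveler's negative unless both checks and the kit controls pass.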